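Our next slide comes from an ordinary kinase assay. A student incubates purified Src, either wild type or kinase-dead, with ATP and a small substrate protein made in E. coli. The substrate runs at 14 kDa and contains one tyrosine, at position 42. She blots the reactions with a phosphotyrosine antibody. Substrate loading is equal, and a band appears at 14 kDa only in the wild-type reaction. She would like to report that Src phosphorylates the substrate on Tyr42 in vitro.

Can she? Remember when such a comparison falls short. If a protein carries several phosphorylatable tyrosines, inactivating the kinase removes phosphate from all of them, and you cannot tell which one the antibody saw. That is the trouble with DYRK1A, which the phospho-HIPK2 antibody recognizes even after Tyr321 is replaced.

But her substrate has just one tyrosine, and it runs far below Src, so the kinase's own phosphates cannot contribute to that band. Phosphotyrosine there has to be Tyr42. She should write her conclusion as planned.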